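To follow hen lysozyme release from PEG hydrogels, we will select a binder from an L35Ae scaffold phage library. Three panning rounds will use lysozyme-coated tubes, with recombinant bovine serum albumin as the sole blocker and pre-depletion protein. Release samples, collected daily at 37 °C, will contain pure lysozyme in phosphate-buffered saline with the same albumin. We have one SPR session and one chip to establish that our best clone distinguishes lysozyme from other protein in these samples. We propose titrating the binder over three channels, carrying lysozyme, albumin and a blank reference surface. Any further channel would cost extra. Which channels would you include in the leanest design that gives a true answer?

We would be misled if the lysozyme channel responded for some reason other than recognition, or if our binder also recognised something in the samples that the chip omitted. The obvious candidate is the blocker, since panning can enrich clones against anything coating the tube. Pre-depletion reduces that possibility without eliminating it, so albumin earns its channel.

Could we have selected against a hidden protein? With milk or serum-derived albumin, we might worry about whey proteins or immunoglobulins. Our only blocker is recombinant albumin, however, and the samples contain that same material plus pure lysozyme. An unrelated protein channel would tell us about broader specificity, which we are not claiming. A plastic-binding clone would simply fail to give a convincing lysozyme response.

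General stickiness is the next rival. A scaffold derived from a ribosomal protein could interact with the chip matrix, and concentrated injections can shift the bulk refractive index. The blank reports both effects. Lysozyme is strongly positive at neutral pH, so charge could contribute to binding, but our samples contain no second basic protein to confuse with it, and ordinary saline running buffer matches their ionic strength. Any shed PEG is a matter for the eventual assay calibration and adds no competing protein.

Finally, a flat albumin trace could mean too little albumin on the surface. We will see the immobilisation level during routine coupling, though, and attachment through its many lysines should expose varied faces. That needs no additional channel.

We will run the three proposed channels: lysozyme, our recombinant albumin and the blank reference. Concentration-dependent, saturating binding to lysozyme with negligible albumin response after subtraction will let us say confidently that the clone distinguishes the proteins in these samples.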